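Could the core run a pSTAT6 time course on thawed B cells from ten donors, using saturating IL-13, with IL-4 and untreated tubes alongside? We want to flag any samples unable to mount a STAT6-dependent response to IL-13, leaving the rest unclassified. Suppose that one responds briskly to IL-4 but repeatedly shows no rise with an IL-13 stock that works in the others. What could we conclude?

Thawing damage is the obvious worry, but a brisk IL-4 response would show that the cells can signal. A subtler issue is judging a pathway by its opening step, which can succeed while later ones fail. Truncated IL-13Rα1 does this in some donors, giving good pSTAT6 with poor CD23 induction.

That may well affect your samples, but it misleads only when a positive signal is credited as function. You are interpreting only negatives, and a response that depends on STAT6 activation cannot proceed without it. We'll run the assay as requested, and you could flag that sample as lacking a detectable STAT6 response to IL-13 under these conditions.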